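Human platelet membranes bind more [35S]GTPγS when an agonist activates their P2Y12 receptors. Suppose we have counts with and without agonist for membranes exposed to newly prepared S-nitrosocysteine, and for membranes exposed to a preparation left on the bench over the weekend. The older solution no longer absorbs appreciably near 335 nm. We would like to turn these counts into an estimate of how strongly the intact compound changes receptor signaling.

Define each response as agonist binding minus that treatment's own basal binding. Let R be the untreated response. Fresh donor multiplies it by f, while aged solution multiplies it by a. Their ratio is therefore

fR / aR = f / a.

This equals f only when a = 1. Absorbance cannot establish that, because it tracks the donor and says nothing about the activity of its products. In brain sections, aged S-nitrosocysteine can push a close to zero. Whenever a is below f, even an inhibitory donor appears stimulatory. The value for platelet membranes must be measured.

We therefore need a new run that includes untreated membranes and pH-matched vehicle. Divide each response by R to obtain f and a separately, and confirm that vehicle gives about 1. Repeat across several receptors. Uniform loss suggests nonspecific interference, and the aged solution qualifies as a control only if it matches vehicle.

Finally, S-nitrosylation predicts that 1 mM dithiothreitol during labeling returns f to 1, and that fresh S-nitrosoglutathione acts similarly, unlike nitroprusside or 8-bromo-cGMP. S-thiolation could also produce that pattern.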